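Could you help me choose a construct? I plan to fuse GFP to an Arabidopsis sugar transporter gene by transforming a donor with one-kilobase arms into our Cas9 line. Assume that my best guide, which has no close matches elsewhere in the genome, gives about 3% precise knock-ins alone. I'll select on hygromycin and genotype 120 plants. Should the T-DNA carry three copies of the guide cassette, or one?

Most people would ask about off-target cuts, but a guide without close matches gives little reason for that worry. I'm more concerned that you would be tripling the input to a step that already works. Useful output often peaks at moderate drive, beyond which the surplus interferes with finishing the product.

People who study DNA repair in frog egg extract meet this when they line up several targets for a Cas9 that nicks one strand. They get more breaks but can lose completed repair, probably because the enzyme stays bound in the way.

Your input is guide, and your finished product is an allele repaired correctly at both ends. Three copies could leave you without one in 120 plants. Junction PCR would give no warning, since it sees only one end and its positive rate can hold steady.

Use one cassette. When a guide is already efficient, extra cassettes, identical or different, may add no cutting and can reduce precise knock-ins severalfold. Competition between complexes or obstructed repair might explain this, but neither is proven. At 3%, about 100 transformants give a 95% chance of at least one event, so your screen is large enough. Count a plant as precise only when primers outside both arms amplify the correct full-length allele. Results differ between labs, so check that rate at your locus, and adopt the triple construct only if it beats the single one side by side.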